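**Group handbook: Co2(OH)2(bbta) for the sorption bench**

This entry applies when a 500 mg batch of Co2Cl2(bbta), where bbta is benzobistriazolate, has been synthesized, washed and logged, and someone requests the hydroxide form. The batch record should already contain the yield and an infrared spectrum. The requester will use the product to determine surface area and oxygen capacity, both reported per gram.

Carry out the conversion in plenty of aqueous ammonia, and allow about a week. The literature KOH treatment can deposit significant Co(OH)2, which adds mass and depresses both measurements.

1. **Desolvate the precursor and collect its powder pattern.** You will need this baseline to recognize new peaks.
2. **In a fume hood, add 500 mL of 1 M aqueous ammonia (1 mL per mg), cover, and leave for 24 hours at room temperature.** The choice of base matters most. Ammonia continually supplies hydroxide at a level over 200 times below that of 1 M KOH, which probably keeps cobalt from being stripped from the linker.
3. **Filter, then perform two more identical soaks.** Each fresh portion takes away released chloride and drives the exchange further.
4. **Steep in room-temperature water for three days, renewing it daily.** This clears leftover base, so extend the wash while the supernatant tests basic.
5. **Collect the yellow-orange solid and rinse it with methanol.** This displaces water before drying.
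6. **Activate for 12 hours at 160 °C under vacuum, then store and handle under nitrogen.** This empties the pores and protects them from air and moisture.
7. **Submit a sample for chlorine analysis.** Thorough exchange can bring it below 0.01 wt%. Soak in ammonia again if much remains.
8. **Assess purity independently.** Chloride-free powder with framework reflections can still be contaminated. Inspect the Cu Kα pattern around 19°, 32.5° and 38° 2θ for Co(OH)2. Fluorescence or poor crystallinity may conceal it, so also check against the calculated 23.25% C, 1.30% H and 27.11% N. Low carbon and nitrogen point to inorganic matter or water.
9. **Confirm quality before release.** Aim for a BET area near 1470 m²/g and a single O–H band near 3648 cm⁻¹.

Never omit the checks. Evidence favoring ammonia is limited, and results elsewhere are mixed. Try a small portion before treating any other framework, since ammonia can dissolve metals as ammine complexes.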